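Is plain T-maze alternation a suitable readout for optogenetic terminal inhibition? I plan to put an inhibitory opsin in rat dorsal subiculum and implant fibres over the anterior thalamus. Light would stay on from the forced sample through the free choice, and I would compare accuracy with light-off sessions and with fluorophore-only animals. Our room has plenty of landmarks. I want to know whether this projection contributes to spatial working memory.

Add sessions in which the maze rotates. When this pathway is inhibited chemogenetically, rats show no clear deficit on the plain task but are impaired if the maze turns between sample and choice. They may be compensating with cues inside the stationary maze, or rotation may just make greater demands on them. Light could behave differently from a ligand, so compare the versions in your own preparation.

Pretrain both groups on both versions using a cross maze with its north arm blocked. Start from the south and force a rewarded east or west visit. On rotated trials, lift the rat out, minding the patch cord, and turn the maze 90° or 180°, with angle and direction unpredictable. Block the new north arm, restart from the south, and reward the room location opposite the sample.

Interleave stationary and rotated sessions with identical delays and handling, counterbalance illumination, and analyse virus, light and task together. If the plain version shows the deficit equally clearly, use it alone. If rotation enlarges the deficit while controls remain well above chance, make it your readout.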